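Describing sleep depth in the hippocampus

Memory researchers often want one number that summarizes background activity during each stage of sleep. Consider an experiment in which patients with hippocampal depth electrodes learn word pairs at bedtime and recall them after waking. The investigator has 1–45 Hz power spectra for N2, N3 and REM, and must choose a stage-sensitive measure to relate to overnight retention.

Make knee frequency the primary measure. Fit log10 P(f) = b − log10(k + f^χ) alongside oscillatory peaks, then calculate k^(1/χ), which locates the spectrum's bend. Expect it to drop markedly in N3 while the exponent χ stays nearly constant across the three stages. Straight lines suggest otherwise, being steepest in N3 over the whole band and often in REM over 30–45 Hz, but they mix the bend's position with the falloff beyond it. Support for this pattern is exploratory, so verify it by plotting both parameters by stage for your own contacts.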